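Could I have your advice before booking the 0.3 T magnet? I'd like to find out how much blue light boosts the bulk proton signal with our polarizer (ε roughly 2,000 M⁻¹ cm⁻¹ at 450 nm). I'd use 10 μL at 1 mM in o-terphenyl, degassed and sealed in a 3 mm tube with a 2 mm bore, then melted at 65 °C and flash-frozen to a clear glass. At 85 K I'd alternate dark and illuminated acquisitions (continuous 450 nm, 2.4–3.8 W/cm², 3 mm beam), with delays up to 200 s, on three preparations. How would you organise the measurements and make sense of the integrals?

My first question is whether light reaches the interior. Across the 2 mm bore, absorbance is 2,000 × 0.001 × 0.2 = 0.4, so 40% reaches the far side. Along the roughly 3.2 mm column it is 0.64, leaving 23%. Average intensity is thus about half to two thirds of the incident value. A dark interior would need absorbance around 2 or more, so I wouldn't dilute this clear glass.

I'd also consider warming, since the beam carries 170–270 mW. That could shorten relaxation and lower thermal polarization, but it cannot create an inverted or enlarged plateau.

I'd book the magnet. Saturate before each delay, alternate dark and light at log-spaced delays to 200 s, allow cooling between them, and repeat at both power limits. Use identical gain and phasing to preserve the sign, and subtract an empty-tube background, which would otherwise inflate the weak dark integral. For each preparation, I'd report the signed light-to-dark ratio per scan at matched delays, plus the ratio of fitted plateaus if both curves level off. That is the bulk enhancement at the stated irradiance.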